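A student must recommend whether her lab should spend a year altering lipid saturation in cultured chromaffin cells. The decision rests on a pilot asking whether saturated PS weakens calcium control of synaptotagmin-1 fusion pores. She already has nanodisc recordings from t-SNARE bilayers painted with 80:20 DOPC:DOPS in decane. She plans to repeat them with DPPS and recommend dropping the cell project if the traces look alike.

Question 1: Would similar traces justify dropping the project?

They would not. Decane dissolves DPPS poorly, so a membrane that forms may lack much of the intended lipid. She could abandon the idea without having tested it. Choosing an easier, unsaturated PS would also remove the property in question.

Question 2: How should she build the pilot membranes?

She should disperse each lipid mixture in water at 30 mM and blend 5 µL with 1 µL of t-SNARE liposomes. The blend dries over the aperture of a horizontal cup for an hour under vacuum. She then mounts the cup, fills it with buffer, and presses its top to open the blocked hole. After filling cis, she reseals with a brush wetted in decane alone, confirms thinning, and rinses cis before adding nanodiscs.

Question 3: What should support her recommendation?

She needs repeated recordings from identically prepared membranes. Calcium should stabilize synaptotagmin-1 pores only in DOPS, while a synaptotagmin-7 response in DPPS would show that those membranes remain functional. These checks give only indirect evidence of composition.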